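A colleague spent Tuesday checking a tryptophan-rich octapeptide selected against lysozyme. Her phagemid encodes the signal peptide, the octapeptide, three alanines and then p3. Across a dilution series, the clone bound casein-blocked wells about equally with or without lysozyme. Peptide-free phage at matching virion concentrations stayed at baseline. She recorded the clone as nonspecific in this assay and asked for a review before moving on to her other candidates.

Her reading is sound. A short hydrophobic peptide can look misleadingly sticky when displayed through an antibody phagemid's long tagged linker, and such a clone deserves a retest on a minimal spacer. Hers is already joined to p3 by just three alanines, so there is no long linker to remove. The likely explanation is that the peptide binds casein or plastic. She should set it aside and screen the other candidates as planned. If the source of the background matters, she can compare bare wells and wells treated with another blocker.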